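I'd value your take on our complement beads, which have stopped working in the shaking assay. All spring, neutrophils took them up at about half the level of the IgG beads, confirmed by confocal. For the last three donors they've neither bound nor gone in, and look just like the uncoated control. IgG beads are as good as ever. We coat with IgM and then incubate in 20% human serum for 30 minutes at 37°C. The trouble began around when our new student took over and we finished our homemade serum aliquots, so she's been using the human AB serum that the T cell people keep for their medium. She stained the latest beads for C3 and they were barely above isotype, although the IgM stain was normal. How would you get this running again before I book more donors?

The AB serum is almost certainly the problem. Serum kept for T cell medium is usually heat-inactivated, and even untreated culture serum may have little complement activity. Normal IgM with almost no C3 puts the failure at the serum step, and your IgG beads show that the neutrophils are fine. Check the label, and ask whether anyone heats it after delivery.

I'd make fresh serum, ideally pooled from three or more donors. Collect into plain tubes without anticoagulant, clot for 30 to 60 minutes at room temperature and spin at about 1,500 g for ten minutes at 4°C. Keep it on ice and freeze single-use aliquots at -80°C that day. If drawing blood would delay you, buy normal human serum sold specifically as complement-preserved. Thaw it quickly, move it straight to ice and don't refreeze leftovers.

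You can confirm the fix without neutrophils. Split one batch of IgM beads between fresh serum, the same serum heated at 56°C for 30 minutes, and the AB serum. Use your usual 20% for 30 minutes at 37°C, then stain for C3. I'd expect a strong shift only with the fresh serum.

If that also fails, go through the coating with your student, looking first at the diluent. The classical pathway needs calcium and magnesium, so use HBSS containing both, with no EDTA carried over from bead washes. Zymosan incubated in the fresh serum is a useful control here. If it stains for C3 and the beads don't, try fresh IgM, and if neither stains, check the serum, buffer and detection antibody, which should recognise iC3b.

Once C3 staining is back, book one donor and run complement, heated-serum and IgG beads together, looking for your old level of about half the IgG uptake before booking the rest. Add "complement-active serum, do not heat-inactivate" to the protocol, since "human serum" makes this an easy substitution for anyone new.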